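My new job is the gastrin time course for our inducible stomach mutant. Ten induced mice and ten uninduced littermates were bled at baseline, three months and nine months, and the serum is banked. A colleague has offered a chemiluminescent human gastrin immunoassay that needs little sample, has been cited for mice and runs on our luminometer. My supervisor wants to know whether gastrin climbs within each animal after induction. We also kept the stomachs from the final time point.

What would a flat time course mean? Using each mouse as its own baseline does nothing for an antibody that barely sees mouse gastrin. A human ELISA with mouse citations can miss established hypergastrinaemia, and reading light instead of colour offers no guarantee against that. The evidence concerns just one kit and the cause is unknown, so I should test this one before spending the bank.

First, and most importantly, I need sera from about four mice known to have high gastrin, ideally mutants unable to secrete acid, plus four matched normals. Failing that, I can use sustained, strong proton pump inhibition and confirm that acid is suppressed.

Second, I will check that the banked bleeds followed equal fasts and that the groups match in age. Control blood gets the same treatment: straight onto ice, cold separation and storage at −80 °C. One aliquot of everything stays unthawed.

Third, I will run the controls in duplicate with standards, blanks, spikes and serial dilutions. Human spikes cannot show recognition of mouse hormone, and a cross-reactant can dilute linearly, so these only supplement the animals. I will take high serum down into the normal range to see whether a doubling would register.

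Fourth, I will calculate exp(mean ln high − mean ln normal), with a Welch interval on the logs. I require clear separation of about the size expected for that line. If it vanishes or shrinks badly, the run is uninformative and the bank goes to a mouse-validated radioimmunoassay.

Fifth, if the kit passes, I will keep each animal's samples together, with high and normal controls on every plate. For each later bleed I will calculate ln(later/baseline) per mouse, compare groups by Welch's method and exponentiate.

Finally, I will count parietal cells per gland at matched sites. If they are depleted while gastrin looks steady, I still want a second assay.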